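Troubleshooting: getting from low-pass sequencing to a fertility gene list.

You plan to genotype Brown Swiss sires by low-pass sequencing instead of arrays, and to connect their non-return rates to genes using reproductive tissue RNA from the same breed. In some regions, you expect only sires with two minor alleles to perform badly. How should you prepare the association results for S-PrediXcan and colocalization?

Additive coding misses recessive fertility loci in this breed. Recessive statistics yield candidate genes there, although the prediction models use dosage. First try scanning each homozygote against the other two genotypes, keeping the smaller P value per variant. Flip the effect sign when the reference homozygote test wins. Run both tools on this input and the additive one. If you gain genes, repeat everything through S-PrediXcan on simulated null traits preserving relatedness, and set empirical thresholds if inflated. Follow up colocalizing survivors as candidates, without calling them causes.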